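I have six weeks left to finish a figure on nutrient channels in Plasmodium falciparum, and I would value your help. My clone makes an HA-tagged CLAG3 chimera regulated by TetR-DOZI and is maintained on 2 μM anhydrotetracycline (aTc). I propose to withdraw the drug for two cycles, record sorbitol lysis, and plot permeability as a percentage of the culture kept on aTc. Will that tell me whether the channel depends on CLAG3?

It will show a contribution if withdrawal clearly lowers permeability and aTc itself does not affect the assay. A flat result would be ambiguous, because a clone like yours can be impaired even on aTc, and your plot would label that impaired state 100%.

Thaw the unmodified parent now, and grow it with and without 2 μM aTc beside your two cultures. Match stages and measure inhibitor-free lysis in 280 mM sorbitol in at least three independent trials. Plot 1/half-time without normalising. If aTc shifts the parent, correct for that or adjust the dose. Then compare each arm with the parent before looking at the effect of withdrawal.

Should your +aTc culture be low, blot it against the parent with an antibody to native CLAG3, since anti-HA cannot detect the parent's protein. Try another clone before blaming expression. A knockout would be a useful later test of a null result.

If both arms are equally low, write that the clone has reduced permeability of undetermined cause and that depletion had no detectable further effect. Do not write that CLAG3 is dispensable.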